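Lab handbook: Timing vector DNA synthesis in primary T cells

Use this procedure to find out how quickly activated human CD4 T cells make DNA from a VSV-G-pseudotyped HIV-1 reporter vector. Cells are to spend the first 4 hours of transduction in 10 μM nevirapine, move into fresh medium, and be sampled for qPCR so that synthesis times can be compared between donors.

The customary clock starts at resuspension, yet in 293T cells synthesis stays suppressed after this pulse ends. Whether primary cells behave likewise is unsettled.

1. Split pulsed cells between one medium change and repeated washes, to test whether washing helps.
2. Keep untreated and continuously treated cultures, to define normal and blocked synthesis.
3. Measure late cDNA by qPCR 0, 2 and 4 hours afterward, scoring onset because particle decay may reduce yield.
4. Adopt the simplest removal that gives a prompt rise. If neither does, shorten the pulse and retest.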